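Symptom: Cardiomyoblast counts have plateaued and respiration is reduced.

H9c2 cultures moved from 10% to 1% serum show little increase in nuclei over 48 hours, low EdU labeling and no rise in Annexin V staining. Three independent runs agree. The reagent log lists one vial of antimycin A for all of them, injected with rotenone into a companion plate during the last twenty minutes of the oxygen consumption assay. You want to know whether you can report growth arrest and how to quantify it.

Assessment: A single antimycin vial is a concern when cells grow in micromolar concentrations of the drug and their arrest is credited to complex III. Under those conditions, one lot may stop H9c2 division while others hardly affect it, and several must be compared. In this experiment, antimycin went only into a companion plate at the end, to define nonmitochondrial oxygen consumption. The counted cells never met it, so it cannot have caused their plateau. No additional lots are needed.

Resolution: Analyze the growth data normally. For each run, average the replicate wells and calculate doublings as log2(final count/initial count) at each serum concentration. Report the difference between conditions with a confidence interval, using the independent run as the unit of replication. Present the EdU and Annexin V results alongside it, since they support reduced division as the explanation for the low counts.

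Subtract the oxygen consumption remaining after the injection and normalize to cell number as usual. Describe the growth result as arrest following serum reduction, which is an expected response in this line.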